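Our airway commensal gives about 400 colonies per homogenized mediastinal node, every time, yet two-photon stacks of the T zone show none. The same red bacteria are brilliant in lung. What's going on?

Most likely they're outside the T zone. Drained bacteria can lodge in the capsule, subcapsular sinus and attached lymphatics, giving hundreds of colonies without entering lymphoid tissue. Four hundred could also mean fewer than one per stack. Serially section a whole fixed, untrimmed node, stain for B220 and CD3, and tile by confocal, margins included, counting bacteria by compartment. If all are peripheral, you've shown drainage only.

Next, they may be dim there, through plasmid loss or reduced expression. Check your node colonies on plates without reporter selection. Nonfluorescent colonies call for a chromosomal reporter, while red ones leave dimming in vivo possible. Antibacterial antibody or 16S FISH on those sections will reveal dark cells.

Finally, the colonies could come from airway carryover. Remove nodes for culture before cutting the airway, trim and rinse them, and plate the rinse, though this is unlikely to clear the capsule or lymphatics. If sections remain empty, plate sorted cell fractions to locate the bacteria.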